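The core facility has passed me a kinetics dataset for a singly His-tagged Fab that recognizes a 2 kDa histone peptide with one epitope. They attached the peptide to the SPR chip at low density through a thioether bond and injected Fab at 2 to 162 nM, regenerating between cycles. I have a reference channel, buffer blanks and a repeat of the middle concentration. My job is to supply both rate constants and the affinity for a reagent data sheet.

A His-tagged Fab and a small peptide make me ask which partner is on the chip and what holds it there. Trouble can arise when the Fab is captured on an anti-His surface by its one tag. Antigen binding then appears able to release some Fab, although the mechanism is unproven. Antigen-free blanks miss that loss, and the heavy Fab's departure drags down the light peptide's signal. That is when I would cut association before its downturn and give dissociation a free offset.

Here the peptide is covalently attached and the Fab arrives in solution. The tag anchors nothing, and Fab leaving the surface is simply the dissociation I want to measure. Trimming would waste information, and an extra offset would make kd less well determined. I will use ordinary global fitting.

1. I will inspect the reference channel for nonspecific Fab binding, align the injections and zero the baselines.
2. I will subtract the reference from every cycle, then subtract the buffer blanks.
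3. I will fit all the complete curves together to dR/dt = ka × C × (Rmax − R) − kd × R, sharing ka, kd and Rmax. C is the molar Fab concentration during injection and zero afterward.
4. I will calculate KD = kd/ka. If the rates are too fast to resolve and the injections reach equilibrium, I will fit Req = Rmax × C/(KD + C) and give only KD.
5. I will check that the residuals scatter evenly and that the signal decays enough to define kd. The repeated concentration should overlay its twin if regeneration has preserved the surface. If association looks limited by mass transport, I will request a second flow rate.
6. I will record the constants, buffer, temperature and any excluded cycles.

The data sheet will state that these values describe soluble Fab binding covalently attached peptide. Anyone planning an assay with the full-length antibody should measure that format, because its affinity may differ.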